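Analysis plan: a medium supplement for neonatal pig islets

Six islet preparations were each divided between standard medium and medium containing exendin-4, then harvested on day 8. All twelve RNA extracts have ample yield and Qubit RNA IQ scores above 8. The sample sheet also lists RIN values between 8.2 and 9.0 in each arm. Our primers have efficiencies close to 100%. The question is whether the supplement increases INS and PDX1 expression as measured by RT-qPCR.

Most analysts would begin with a paired comparison of reference-normalized Ct values, and that is the right choice here.

It becomes misleading when RNA is degraded, especially if one group is worse affected. This is expected in neonatal pig islets on days 0 and 1, when acinar RNase is the probable cause of RNA integrity numbers (RIN) of roughly 2 to 3. A high IQ cannot clear those samples, since there are indications that the score misses severe damage.

Our day 8 extracts already have RIN values above 8 in both arms. Electrophoresis has thus established good, comparable integrity independently of IQ, and no further testing or exclusion is needed on that account.

We will make cDNA from the same amount of each extract and subtract the average Ct of two stable reference genes from each target Ct. Within each preparation, we will subtract the control value from the supplemented value to obtain ΔΔCt. We will report 2^(−mean ΔΔCt), with a 95% confidence interval derived from the six paired differences, and list RIN by arm.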